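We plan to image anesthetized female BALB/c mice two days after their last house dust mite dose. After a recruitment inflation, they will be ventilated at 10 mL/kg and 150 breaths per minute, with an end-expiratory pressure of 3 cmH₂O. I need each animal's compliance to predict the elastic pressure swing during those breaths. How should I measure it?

With inflamed lungs, I first ask whether a reading over a narrow range must speak for a wider one, since abnormalities outside the sampled range can go unseen. In mice like yours, compliance is only about 3% below control by oscillometry, yet about 35% below over the full range from degassed lungs.

That gap misleads only when you extrapolate, and you won't be doing so. You want to know how a recruited, air-filled lung responds to ordinary breaths, which oscillometry measures directly.

Give your usual recruitment inflation, keep the end-expiratory pressure at 3 cmH₂O, and run single-frequency oscillometry at your ventilation rate and tidal volume. Divide that volume by the resulting compliance, Crs, to get the elastic pressure swing.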